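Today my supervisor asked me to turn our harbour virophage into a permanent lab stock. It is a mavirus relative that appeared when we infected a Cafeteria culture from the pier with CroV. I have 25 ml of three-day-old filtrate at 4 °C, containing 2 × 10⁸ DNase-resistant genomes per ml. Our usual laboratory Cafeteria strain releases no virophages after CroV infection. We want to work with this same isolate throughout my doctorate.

What belongs in the freezer is a cell clone with the virophage integrated in its genome. Free particles reportedly don't survive freezing, though I know of no supporting measurements. Returning to the pier culture could give me a different mixture each time. Our laboratory strain has nothing of its own to release, so it will be the carrier.

1. I'll start before the filtrate is two weeks old, filtering twice at 0.22 µm because one pass leaves CroV behind.
2. I'll inoculate at several doses, adding no CroV, and move 1 ml into 20 ml of fresh medium every second day for a week.
3. I'll run qPCR on washed cells for polymerase B, since integrase would also pick up inactive remnants. With a host reference gene and a one-copy calibrator, copies per genome are 2^(−ΔΔCt). Otherwise I need standard curves.
4. I'll take a culture at 0.1–0.3 copies, meaning roughly a tenth to a quarter of cells are carriers. I'll fill several plates at 0.3 cells per 200 µl well and screen them a week later.
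5. I'll freeze positive clones and unmodified host with a protocol I've tested. CroV stays at 4 °C and gets renewed every few months.
6. For recovery, I'll grow a thawed clone to about 7 × 10⁵ cells/ml and add CroV at a multiplicity of infection (MOI) of 0.01–0.1. Once at least 90% are dead, I'll filter twice and count DNase-resistant genomes, which can overstate infectious particles five- to tenfold.
7. I'll amplify the probably meagre harvest once in unmodified host, with CroV at MOI 0.1 and virophage at no more than 0.01, since higher doses inhibit CroV. I'll harvest the same way, refrigerate, and use it within two weeks.

Before calling this a stock, I'll take one vial through recovery with replicate inductions and CroV-infected unmodified host as the negative control. I'll confirm that multiplication requires CroV and sequence the variant I caught. Recovery after years is undocumented, so I'll retest periodically.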